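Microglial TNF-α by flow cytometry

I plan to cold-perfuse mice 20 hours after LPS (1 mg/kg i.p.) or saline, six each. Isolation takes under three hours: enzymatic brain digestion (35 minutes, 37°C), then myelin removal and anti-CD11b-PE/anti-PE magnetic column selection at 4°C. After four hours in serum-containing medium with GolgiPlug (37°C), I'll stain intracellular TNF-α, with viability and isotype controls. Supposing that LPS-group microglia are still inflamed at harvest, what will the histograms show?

GolgiPlug contains brefeldin A, which blocks export of newly made TNF-α. The stain therefore mainly reports what each cell synthesises during the four-hour incubation. Since no stimulus is added, a difference between groups depends on the state the cells bring from the animal.

That state should survive this preparation. Isolation takes under three hours, with the steps after digestion largely in the cold, where signalling and mRNA turnover are slow. Microglia that are still inflamed and making TNF-α at harvest should resume production on rewarming.

The step worth weighing is the 37°C digestion, because warm dissociation can itself induce stress and inflammatory transcripts in microglia, including Tnf. To hide the LPS effect, it would have to drive saline cells to make about as much protein as the inflamed cells. A 35-minute digestion is a brief stimulus and is unlikely to saturate their capacity to make TNF-α. Both groups also share the digestion, CD11b labelling and serum exposure. Handling may lift the baseline, but the LPS difference should remain on top of it.

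Gate on live, single CD11b-positive cells, and compare median fluorescence and percentage positive using the same gate throughout, with each mouse as one replicate. The exact size of the difference cannot be predicted, and because 20 hours is past the early TNF-α peak, overlapping distributions are more likely than two cleanly separated peaks.

The saline histograms should sit near or somewhat above the isotype control, perhaps with a small positive tail. The LPS histograms should be shifted to the right or carry a larger bright shoulder, with higher TNF-α fluorescence and a greater fraction of positive cells.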